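When a blocker affects two things that feed one measurement, subtraction credits both to its official target. Take an antibody fragment carrying a cell-penetrating peptide. Whatever binding an unlabelled competitor removes is called receptor-specific, yet some also vanishes from nominally receptor-negative cells, possibly because the fragment makes other surface contacts.

Or take honey. You add catalase to destroy its peroxide, and attribute the lost antibacterial power to peroxide. But the enzyme can also lessen inhibition by methylglyoxal, a separate ingredient. Each subtraction collects more than was intended.

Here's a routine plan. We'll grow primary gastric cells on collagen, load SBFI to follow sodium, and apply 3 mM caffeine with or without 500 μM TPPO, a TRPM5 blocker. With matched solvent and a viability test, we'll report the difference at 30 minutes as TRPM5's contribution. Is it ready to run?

Once more, everything hangs on a difference that absorbs all of a reagent's actions. TPPO is our competitor or catalase, and other channels might be our methylglyoxal. This time, though, we risk erasing a contribution.

In the gastric line HGT-1, that dose alone raises the signal about as much as caffeine, and the combination gives double, with no warning from viability. Yet TRPM5 knockdown removes most of the response. Primary cells may behave similarly, so check TPPO alone first. Nicotine can disturb resting sodium too, and 9-phenanthrol overlaps the dye, so rebuild the plan around verified knockdown, giving silenced, mock and non-targeting groups both vehicle and caffeine.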